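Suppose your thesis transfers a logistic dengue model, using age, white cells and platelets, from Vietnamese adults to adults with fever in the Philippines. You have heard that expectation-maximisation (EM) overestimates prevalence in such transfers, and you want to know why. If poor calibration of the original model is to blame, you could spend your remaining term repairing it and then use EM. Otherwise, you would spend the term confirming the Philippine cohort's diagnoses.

1. Choose confirmation, because the cause is unknown. Other site differences, sampling noise and poor original calibration are all possibilities, so a repair might leave EM's typical excess, about a fifth of true prevalence, in place.

2. Count confirmed cases across the whole cohort. Averaging predictions is less biased than EM but undependable for one site.

3. Add the local log-odds of dengue minus the training log-odds to every prediction's log-odds, since this usually improves calibration.

4. Cross-validate, counting prevalence without held-out patients, and use the adjustment in your thesis only if deviance falls.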